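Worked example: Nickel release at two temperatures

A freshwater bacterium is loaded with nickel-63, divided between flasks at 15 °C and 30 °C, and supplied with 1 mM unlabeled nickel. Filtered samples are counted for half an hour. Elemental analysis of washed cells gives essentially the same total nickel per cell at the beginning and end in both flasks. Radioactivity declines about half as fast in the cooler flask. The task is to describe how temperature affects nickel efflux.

A millimolar chase deserves a moment's thought. When influx outruns export, typically near a strain's inhibitory concentration, accumulated metal can impair cells and dilute their tracer, making efflux appear slow. The signature is a steep rise in total cellular metal. In this example the total stays level at both temperatures, so neither culture is overloaded and the standard treatment applies. Fit retained activity to C(t) = C0 × exp(−kt) for each flask and compare k. Under these conditions, cooling roughly halves the rate constant for net nickel tracer efflux.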